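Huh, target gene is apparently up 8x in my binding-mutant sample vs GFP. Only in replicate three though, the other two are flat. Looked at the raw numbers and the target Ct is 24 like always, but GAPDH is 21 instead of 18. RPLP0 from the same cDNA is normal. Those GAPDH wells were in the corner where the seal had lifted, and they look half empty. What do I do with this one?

That 8x is an artefact of the GAPDH wells. Evaporation under the lifted seal compromised those reactions, and a three-cycle delay in the reference produces exactly an eightfold apparent increase. The unchanged target and normal RPLP0 show that the cDNA is fine, so you can keep the biological replicate.

1. Exclude the affected GAPDH wells, recording the lifted seal and volume loss as the reason. Check neighbouring wells for low volume too.

2. If you have RPLP0 for all samples, normalise all three replicates and their GFP controls to it. Use the same reference throughout. Replicate three should come out at about onefold.

3. If you want GAPDH in the final analysis, rerun the target and both references in triplicate on that cDNA and its matched GFP control, together on one plate. You can then normalise everything to the mean of the two reference Cts. Don't substitute the usual 18 for the failed value.

For the rerun, press the seal down with an applicator, especially around the edges, spin the plate, and avoid the corners if you have room. If the same corner lifts again, have the heated lid checked.

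As it stands, your binding mutant shows no sign of changing this target in any of the three replicates.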